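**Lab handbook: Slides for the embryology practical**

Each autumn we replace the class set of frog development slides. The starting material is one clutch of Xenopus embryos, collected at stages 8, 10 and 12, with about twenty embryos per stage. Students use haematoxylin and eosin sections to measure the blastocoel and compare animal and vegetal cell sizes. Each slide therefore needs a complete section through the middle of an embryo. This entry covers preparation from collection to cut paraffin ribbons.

The step that most needs protecting is the overnight clearing. General histology manuals warn that long xylene exposure makes tissue brittle, and embryos this small might seem to need only half an hour. For yolk-rich early stages, however, much longer clearing is reported to improve cutting.

1. **Fix in MEMFA for at least one hour.** This preserves the cells and cavities that students will measure.
2. **Hold in 70% ethanol for 24 hours.** This begins the removal of water.
3. **Transfer to absolute ethanol for one hour, then absolute isopropanol for one hour.** Remaining water would hinder the entry of xylene and wax. Time these baths to end in the evening.
4. **Leave in pure xylene for 12–16 hours.** Use a closed vial in the fume hood at room temperature. Xylene must replace the alcohol before wax can enter, and dense yolk may make that exchange slow. This explanation is plausible but untested. Do not shorten the step because the embryos are small.
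5. **Infiltrate with paraffin at 65°C for one hour, then embed.** Only the xylene step runs overnight. The benefit has not been shown with longer periods in hot wax.
6. **Cut spare embryos first, at 8–10 μm.** Confirm that the vegetal yolk stays put and the blastocoel roof is unbroken before preparing the class set.
7. **If a centre is soft or missing, review dehydration, clearing and infiltration.** Crumbled yolk does not by itself show that xylene exposure was excessive.

The clearing time is a working range based on one laboratory's qualitative experience. To adjust it, divide a batch, change that time alone, and compare the proportion of intact sections from each embryo. Do not assume that the same benefit applies to other fixatives or to the older, yolk-poor tadpole tissues used later in the course.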